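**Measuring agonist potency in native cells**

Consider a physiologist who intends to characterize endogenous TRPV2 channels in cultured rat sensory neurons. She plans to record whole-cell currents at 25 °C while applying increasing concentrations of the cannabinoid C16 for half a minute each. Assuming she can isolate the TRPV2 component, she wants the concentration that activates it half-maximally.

A potency curve requires settled responses. In HEK293T cells, rat TRPV2's C16 currents are greatly amplified by earlier heating, yet rise for minutes at 25 °C. Should neurons share this behavior, half-minute readings would be too low.

She should first test whether one agonist-free ramp to about 60 °C enlarges responses, retaining it only if so. Next come vehicle, a low concentration and the highest, for two to three minutes each. Measurable plateaus within half a minute permit room-temperature work. Failing that, she should try 42 °C, adopting it if measurable currents settle over a steady baseline. If they keep growing, she should check delivery and report fixed-time responses.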